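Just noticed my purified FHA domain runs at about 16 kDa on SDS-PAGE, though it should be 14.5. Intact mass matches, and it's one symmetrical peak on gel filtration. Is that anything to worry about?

No, that's nothing to worry about. An apparent 16 kDa for a 14.5 kDa protein is only about 10% off, which is well within normal for SDS-PAGE. Migration depends on charge and how much SDS the protein binds, so small proteins, particularly acidic or tagged ones, often run a little high. Prestained markers are also only approximate and shift between buffer systems.

The intact mass is the measurement to trust. A match rules out an uncleaved tag or extra residues that could account for 1.5 kDa, and the single symmetrical gel filtration peak suggests a homogeneous preparation.

Use the sequence-derived mass and extinction coefficient for your concentration calculations, note that it runs at 16 kDa so nobody is surprised later, and carry on with your experiments.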